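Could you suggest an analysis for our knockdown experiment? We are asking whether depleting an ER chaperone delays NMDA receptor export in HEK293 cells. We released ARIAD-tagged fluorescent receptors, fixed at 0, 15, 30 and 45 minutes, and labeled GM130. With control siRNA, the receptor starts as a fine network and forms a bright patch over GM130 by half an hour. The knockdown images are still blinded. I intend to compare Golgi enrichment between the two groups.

Go ahead with that comparison. I would switch to surface staining if normal receptors were exported without visibly gathering in the Golgi, which can happen with GluN1/GluN2A. Your control receptors plainly gather there, so you have a signal that a delay could change.

Calculate mean receptor fluorescence within the GM130 region over mean fluorescence elsewhere in each cell. Plot this against time for both siRNAs, and look for a later or weaker rise after knockdown. Because labs report differing Golgi behavior, verify that the control rise appears in each independent transfection.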